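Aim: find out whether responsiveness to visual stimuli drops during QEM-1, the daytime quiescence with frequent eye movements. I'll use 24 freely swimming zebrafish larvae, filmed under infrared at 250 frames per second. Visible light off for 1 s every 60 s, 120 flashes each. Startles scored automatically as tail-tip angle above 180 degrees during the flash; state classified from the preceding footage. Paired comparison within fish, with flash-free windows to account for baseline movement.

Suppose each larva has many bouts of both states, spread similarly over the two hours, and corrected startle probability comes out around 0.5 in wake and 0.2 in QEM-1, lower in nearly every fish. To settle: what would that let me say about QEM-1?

My readout is a very large tail bend during darkness, so I first ask what else could produce one. Awake fish move more, and spontaneous turns could inflate their score. But bends above 180 degrees are uncommon in routine swimming, and the flash-free windows account for them. If responsiveness were the same in both states, the corrected probabilities should be about equal.

Could the larvae adapt to a flash every minute? Some habituation over 120 flashes is likely, but to create this gap, QEM-1 trials would have to cluster late, when responses have faded. Both states are spread similarly across the session and share the same flash schedule, so adaptation should affect both.

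I also wonder whether quiescent fish see the flash but respond weakly. Eye position should hardly matter for whole-field darkness, but the tail cannot distinguish reduced sensory processing from suppressed motor output. That limits the mechanism I can claim, while leaving the behavioural result intact.

I could therefore say that QEM-1 is a state of reduced behavioural responsiveness to dark flashes, with startle probability about 60% lower than in wake. That supports a sleep-like interpretation, although calling it sleep would also need evidence of rapid reversibility and homeostatic regulation.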